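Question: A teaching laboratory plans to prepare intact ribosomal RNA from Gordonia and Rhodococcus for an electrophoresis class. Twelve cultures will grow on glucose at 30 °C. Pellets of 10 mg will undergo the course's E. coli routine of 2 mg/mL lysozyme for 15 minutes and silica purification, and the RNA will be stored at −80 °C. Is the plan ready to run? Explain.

Model answer: The plan assumes that a treatment strong enough for one organism is strong enough for others. Where sensitivities differ, the customary amount may produce virtually nothing in a system that would respond well to more. Gene editors meet this when a guide appears dead under gentle Cas9 induction but makes deletions after a strong burst, probably because it needed more Cas9.

Here the brief, dilute digestion is the gentle input, and the two waxy genera are the reluctant responders. The class is likely to see nearly blank gels, and the staff may wrongly infer that these bacteria can only be broken by force.

The lysis step must therefore change. High-dose lysozyme opens both genera reliably, mycolic acids notwithstanding. Each pellet should be freed of liquid, suspended in 100 µL of 40 mg/mL lysozyme and kept at 37 °C for an hour. Detergent adds no benefit. Silica purification should be retained, because it then gives intact RNA almost every time, whereas replacing it with TRIzol, or the enzyme with steel beads, usually fails. Staff should confirm distinct 23S and 16S bands from each strain before processing the full batch.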